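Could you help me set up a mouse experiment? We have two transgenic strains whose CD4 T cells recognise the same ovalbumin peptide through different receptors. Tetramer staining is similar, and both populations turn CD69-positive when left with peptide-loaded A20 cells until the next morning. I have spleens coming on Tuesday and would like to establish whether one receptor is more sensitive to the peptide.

Build Tuesday's experiment around a harvest at about 4 hours. CD69 climbs towards a plateau, so by morning a weakly signalling population may have drawn level with a strong one. At a given dose, that can conceal even a roughly tenfold difference in early sensitivity.

1. Check the timing first. Four hours is a starting point with limited support from Jurkat cells, and primary mouse cells need their own time course. Sample at 2, 4, 6 and 20 hours, and choose a point when the stronger population is above background but still rising.
2. Verify that the populations have comparable surface CD3 and comparable tetramer binding relative to CD3.
3. Load A20 cells with a peptide dilution series. Start with 100,000 T cells and 50,000 A20 cells per well, in triplicate.
4. Include vehicle-treated A20 cells and T cells lacking either receptor. Also put each population on plate-bound anti-CD3.
5. Stop everything at your chosen early time, including the anti-CD3 wells, since a generally slow population could look normal overnight. You can leave a spare plate for 20 hours to look for convergence.
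6. Stain for viability, CD3, CD4, CD69 and CD19. Gate on live, CD4-positive, CD19-negative cells to remove the A20 cells, and record both CD69 intensity and percentage positive.
7. Choose a response level that both curves cross. Divide the dose the weaker population needs to reach it by the dose the stronger one needs. This is your sensitivity gap.

Attribute that gap to the receptors only if the anti-CD3 responses match, because the strains could differ in general signalling capacity. If the peptide curves overlap, harvest sooner or measure CD3ζ phosphorylation before calling the receptors equivalent. Your existing result remains good evidence that both respond to the peptide.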